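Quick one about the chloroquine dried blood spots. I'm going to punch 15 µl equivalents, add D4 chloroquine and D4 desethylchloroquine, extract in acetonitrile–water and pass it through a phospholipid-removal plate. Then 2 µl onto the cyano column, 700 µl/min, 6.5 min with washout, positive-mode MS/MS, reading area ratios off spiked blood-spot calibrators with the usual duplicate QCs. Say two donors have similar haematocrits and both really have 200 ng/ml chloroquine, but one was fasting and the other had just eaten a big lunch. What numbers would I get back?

Your readout is the ratio of chloroquine to its D4 analogue. The two are chemically almost identical and elute essentially together, so anything that suppresses or enhances ionisation of one does nearly the same to the other. The blood-spot calibrators account for extraction recovery, and similar haematocrits mean the punches hold comparable amounts of blood.

Could lipids from that lunch still shift the number? They would have to reach the source just as chloroquine elutes and affect it differently from the D4, or suppress both until the peaks became noisy. A meal mainly raises triglycerides, which extract poorly into acetonitrile–water. The plate removes most phospholipids, you inject only 2 µl, and the washout limits build-up. Any remaining suppression should cancel in the ratio, and 200 ng/ml is a comfortable signal for MS/MS.

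You should get about 200 ng/ml for both donors, within ordinary assay scatter of roughly 5–10%, so something like 180–220 ng/ml. Raw peak areas may differ a little, but expect no meaningful fed-versus-fasted difference in the reported concentrations.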